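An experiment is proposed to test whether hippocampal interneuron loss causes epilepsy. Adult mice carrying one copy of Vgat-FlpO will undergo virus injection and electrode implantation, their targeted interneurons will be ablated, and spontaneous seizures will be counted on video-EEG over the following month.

**1. Why would seizures during that month fail to settle the question?**

They may predate the ablation. Where a colony is affected, about one operated carrier in two seizes within a recording week without any ablation. This is documented in one C57BL/6N colony, and others cannot be assumed free of it.

**2. How should the experiment be arranged?**

Make ablation separately triggerable. Schedule two recovery weeks, one week of continuous baseline video-EEG, and then recording through treatment and four further weeks, each analyzed separately. Run identically operated, unablated carrier littermates alongside, because they share the susceptibility. This arrangement uncovers existing epilepsy, though it has yet to be weighed against alternatives.

**3. If some carriers seize at baseline, what follows?**

The colony is affected, but the recording does not say why. Disruption of Vgat by the insertion is only a hypothesis, and noncarriers can seize too. Simply dropping those mice is insufficient, because their quiet littermates may have rare or deep seizures. Compare changes from baseline between the groups, and limit any claim to worsening of epilepsy.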